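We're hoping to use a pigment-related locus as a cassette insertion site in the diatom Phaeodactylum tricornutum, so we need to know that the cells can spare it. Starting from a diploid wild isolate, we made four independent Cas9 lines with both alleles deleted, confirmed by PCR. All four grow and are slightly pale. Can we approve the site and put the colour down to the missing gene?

First establish what else changed. Your isolate is heterozygous, and cutting, or selection for surviving the deletion, could have made long chromosome segments homozygous in all four lines. Matching PCRs cannot exclude that.

Sequence the four genomes alongside the starting culture and lines edited elsewhere. At every originally heterozygous position, divide alternate reads by total reads, and find blocks that have moved from one-half to zero or one. Blocks peculiar to the deletions suggest selection.

Approve the site for these conditions if heterozygosity is preserved and nothing else looks suspect. If all four carry large blocks, neither conclusion is established.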